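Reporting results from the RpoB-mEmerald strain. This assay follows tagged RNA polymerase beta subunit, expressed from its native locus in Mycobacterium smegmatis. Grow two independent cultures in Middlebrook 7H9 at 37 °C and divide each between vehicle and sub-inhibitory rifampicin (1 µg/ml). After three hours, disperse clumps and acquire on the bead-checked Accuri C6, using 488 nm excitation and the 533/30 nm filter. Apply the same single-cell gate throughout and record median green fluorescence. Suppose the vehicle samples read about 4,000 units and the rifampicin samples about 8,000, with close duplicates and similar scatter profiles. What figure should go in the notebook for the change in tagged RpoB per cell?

The ratio of the medians is 8,000/4,000, or 2.0. Reading this as a change in tagged protein requires the signal to come mainly from mEmerald and the events to represent comparable cells. Larger cells or residual clumps could raise fluorescence per event, but a doubling from that cause should visibly shift scatter. The similar profiles and common single-cell gate argue against it.

Both readings also include autofluorescence and instrument background, which bead checks do not remove. A shared background would compress the ratio: illustrative values of 400 or 1,000 units give corrected changes of 2.1-fold or 2.3-fold. Background would need to reach half the vehicle signal to make the true change threefold, which is unlikely for an abundant protein carrying a bright tag. Rifampicin itself is not appreciably fluorescent in this channel, and a drug-induced gain of 4,000 units in autofluorescence is improbable at this dose.

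The notebook should record an approximately twofold increase in RpoB-mEmerald fluorescence per cell after three hours at 1 µg/ml rifampicin (median 8,000 versus 4,000, two cultures, background not subtracted), indicating roughly twice as much tagged RpoB. An untagged strain treated in parallel would refine the figure, probably slightly upwards.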